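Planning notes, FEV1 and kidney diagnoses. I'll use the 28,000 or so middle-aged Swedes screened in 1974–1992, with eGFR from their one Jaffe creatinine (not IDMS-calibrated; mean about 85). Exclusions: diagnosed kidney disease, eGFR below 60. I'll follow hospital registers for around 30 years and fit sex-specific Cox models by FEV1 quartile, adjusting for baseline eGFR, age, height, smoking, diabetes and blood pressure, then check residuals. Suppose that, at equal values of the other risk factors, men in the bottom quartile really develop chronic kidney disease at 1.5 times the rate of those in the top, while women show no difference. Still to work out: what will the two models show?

The men's model should give a hazard ratio near 1.5 for the bottom versus top FEV1 quartile, and the women's a ratio near 1.0, each within sampling error. The models adjust for the stated risk factors, so they estimate the contrast I have supposed. With deaths censored, these are rates among people still alive and undiagnosed.

Could the old creatinine assay let in enough existing kidney disease to distort this? Uncalibrated Jaffe methods tend to read high, which lowers eGFR and makes the cutoff of 60 stricter. The same assay applies across FEV1 quartiles, and a calibration offset largely preserves people's ranking for adjustment. Random error will admit a few borderline cases, but with mean eGFR around 85 they should contribute little to 30 years of diagnoses. The assay gives me no reason to change the prediction.

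I'll report both hazard ratios with confidence intervals, whose widths will depend on the number of diagnoses, and test the sex difference directly with a sex-by-FEV1 interaction.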